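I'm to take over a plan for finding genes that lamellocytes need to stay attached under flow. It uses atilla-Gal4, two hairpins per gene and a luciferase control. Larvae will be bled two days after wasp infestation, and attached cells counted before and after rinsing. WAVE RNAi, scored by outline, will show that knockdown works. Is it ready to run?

Silencing would begin while the cells are already being built. RNAi cuts off supply without removing stock, so protein made earlier probably lingers. Here, lamellocytes form in about two days and atilla-Gal4 starts only during differentiation. Cells could hold on with leftover adhesion proteins, and I'd discard genes that matter.

So I'll switch to Tep4-Gal4. Although known as a progenitor driver, it is also active in lamellocytes, more strongly than atilla-Gal4 by reporter brightness, and depletes protein there while sparing plasmatocytes.

The control must change too, because WAVE or Arp2/3 knockdown leaves lamellocyte outlines normal. I'll use frl, Rac2 or Cdc42 RNAi and look for stellate cells after an hour on 0.5 mg/ml concanavalin A. That won't establish depletion of my adhesion targets, so I'll stain for them where antibodies exist before accepting any negative.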